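Can several analyses agree and all be wrong? Closely related freshwater bacteria are assigned to genera by a few bases in a ribosomal gene. If the reference alignment is faulty, different tree-building methods can return the same wrong genus, and resampling won't expose it. Repetition never tests what every analysis takes for granted.

**Exercise.**

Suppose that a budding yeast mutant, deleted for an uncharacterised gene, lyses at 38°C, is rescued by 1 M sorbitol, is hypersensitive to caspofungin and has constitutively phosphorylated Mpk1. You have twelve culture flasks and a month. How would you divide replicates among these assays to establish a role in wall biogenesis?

**Solution.** The assays correspond to the tree methods, and their shared assumption is that a stressed wall is a weak one. Yet excess glycerol raises turgor and produces all these traits in cells with an apparently fortified wall. Any division of replicates could simply make a wrong assignment more precise.

There is no faulty input to repair here, so spend the flasks on different measurements. Follow the A600 of washed cells in water with 150 µg/ml Zymolyase 20T, beside wild-type and no-enzyme controls. Measure intracellular glycerol in unstressed cultures. Start deleting both GPD1 and GPD2 to block its synthesis. Slow digestion, high glycerol and suppression indicate a glycerol problem. Assign the gene to wall biogenesis only if digestion is fast, glycerol is normal and the traits persist.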